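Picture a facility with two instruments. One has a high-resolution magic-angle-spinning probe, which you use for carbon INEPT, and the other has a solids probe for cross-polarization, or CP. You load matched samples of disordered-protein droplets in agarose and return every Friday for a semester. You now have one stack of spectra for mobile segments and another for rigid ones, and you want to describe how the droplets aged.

Most of you would sketch an X, with rigid going up and mobile coming down. Please draw two separate graphs.

Start CP above zero, because solid can form within hours, then let it climb and flatten. Give INEPT a small dip followed by a rise, continuing after CP goes flat.

How can that happen? A droplet can grow a solid shell and stay liquid inside. The protein there probably tumbles faster with age, perhaps because water enters. Now, INEPT area goes roughly as N times exp(−tH/T2H − tC/T2C). N is the mobile population, the t's are total proton and carbon transfer delays, and the T2's are transverse relaxation times. Faster tumbling lengthens T2, so fewer molecules can give more signal, with sharper lines.

At the spectrometer, then, look for narrowing and newly resolved J multiplets. Measure both T2's and divide out the exponential before saying anything about amounts. Check for proteolysis and dissolving droplets too.

The evidence is narrow, and experience differs between labs. Test this sketch against your own Fridays.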